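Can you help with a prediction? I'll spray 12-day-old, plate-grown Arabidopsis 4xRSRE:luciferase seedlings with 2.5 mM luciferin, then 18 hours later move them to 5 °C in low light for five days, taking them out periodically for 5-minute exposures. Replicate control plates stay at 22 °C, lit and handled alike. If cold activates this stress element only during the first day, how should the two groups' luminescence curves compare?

Let's follow the signal from promoter to transcript, enzyme and light. Cold slows translation and catalysis, so the rise may lag and look smaller than the transcriptional response. It also slows turnover, so enzyme made on day one could linger. However, luciferin is already present, and luciferase loses activity as it reacts, which limits accumulation. We should expect a longer tail, but hardly a five-day plateau. Keeping the time out of the cold constant also keeps rewarming effects comparable.

Could the signal fade because the plants can no longer produce light? That would require a major loss of substrate, ATP or protein synthesis. Arabidopsis acclimates and keeps making protein at 5 °C, and the reaction consumes little luciferin. Some substrate decay over five days is plausible, but it is unlikely to mimic an early peak and decline. Wounding spare cold seedlings on day five would confirm that the reporter still responds.

We therefore expect the cold curve to rise above the controls within hours, peak during roughly the first day, and fall toward baseline over the next day or two. It should then stay low, possibly slightly below the controls, which should remain low and fairly flat throughout.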